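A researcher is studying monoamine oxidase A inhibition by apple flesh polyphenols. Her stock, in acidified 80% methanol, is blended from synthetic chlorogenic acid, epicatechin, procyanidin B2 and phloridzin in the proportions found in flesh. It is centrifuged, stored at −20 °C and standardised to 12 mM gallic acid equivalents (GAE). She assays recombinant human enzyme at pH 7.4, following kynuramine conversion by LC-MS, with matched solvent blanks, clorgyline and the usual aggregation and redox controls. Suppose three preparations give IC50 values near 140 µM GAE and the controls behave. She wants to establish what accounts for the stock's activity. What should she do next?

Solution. Start with what can be in the tube. In a fruit extract, modest activity expressed as gallic acid equivalents could belong to a potent trace constituent that contributes almost nothing to the phenolic reading, and fractionation would be necessary. This stock was assembled from four synthetic compounds, so nothing has been carried over from apples. A synthetic impurity is conceivable, but nothing points to one, and the four ingredients are available to test directly.

Then consider whether the inhibition is real. Reaching 140 µM from 12 mM is roughly an 86-fold dilution, leaving just under 1% methanol and a little acid, both covered by the matched blanks. Catechols can oxidise at pH 7.4 and procyanidins can bind proteins, but the redox and aggregation controls behave. LC-MS also avoids the fluorescence quenching that complicates optical kynuramine assays. There is no good reason to reopen the result.

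Storage is another possibility, since acidic methanol can esterify chlorogenic acid or cleave procyanidin B2. Both reactions are slowed at −20 °C, and three preparations agree. Recombining the individual compounds, which attribution requires anyway, would expose any important discrepancy, so a separate stability study is unwarranted. The units do affect the design, however. Gallic acid equivalents measure reducing response, which differs among these molecules, so each compound's actual concentration at the IC50 must be calculated from the blending recipe and dilution.

She should next run concentration-response curves for chlorogenic acid, epicatechin, procyanidin B2 and phloridzin individually, spanning their molar concentrations in the active blend, with the recombined four alongside in the same assay. If one compound at its own share reproduces the stock's curve, it accounts for the activity. If several contribute, she should compare the mixture with the prediction from concentration addition before invoking synergy. It is very likely that this small experiment will explain the inhibition, although the present data cannot say which ingredient will dominate.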